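A histologist would naturally assume that a protein is absent if two different antibodies fail to stain it. Yet a long proline-arginine repeat protein in mice can escape both while showing up in denatured extracts, possibly because its shape conceals it. Negatives that share a prerequisite, here accessible target, do not independently establish absence.

**Exercise**

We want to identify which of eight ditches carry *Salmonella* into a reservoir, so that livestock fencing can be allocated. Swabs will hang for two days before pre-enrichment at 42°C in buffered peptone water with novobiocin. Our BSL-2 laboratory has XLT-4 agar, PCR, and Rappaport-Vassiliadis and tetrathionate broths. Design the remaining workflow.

**Solution**

The obvious design, two broths in parallel, has one prerequisite that could defeat both arms: cells must tolerate selective liquid. Like the paired stains, the broths could agree on a false absence, leaving a contaminated ditch unfenced.

Both can miss *Salmonella* that grows directly from the pre-enrichment, possibly because of stress acquired in water. Direct plating thus offers a way around, as the extract does.

Run both broths for 20–24 hours and plate them, but also streak each pre-enrichment onto XLT-4 on transfer day. Hold plates at 37°C, examine them at 24 and 48 hours, and confirm suspects by PCR. Flag a ditch if any route succeeds, reserving "not detected" for swabs negative by all three.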